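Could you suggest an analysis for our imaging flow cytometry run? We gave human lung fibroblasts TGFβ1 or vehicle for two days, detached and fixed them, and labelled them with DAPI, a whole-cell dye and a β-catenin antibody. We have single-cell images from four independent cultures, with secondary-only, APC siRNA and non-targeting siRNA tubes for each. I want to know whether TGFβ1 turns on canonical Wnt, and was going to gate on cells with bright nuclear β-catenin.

That gate could mislead you. TGFβ can increase β-catenin across a fibroblast, even the dephosphorylated "active" form, without inducing Wnt transcription. Ask whether each nucleus has gained relative to its own cytoplasm.

1. Make a DAPI mask for each focused single cell, and subtract it from the whole-cell mask to obtain cytoplasm.
2. Take each mask's background from the secondary-only tube.
3. Create the feature **(nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background)**.
4. Compare each culture's median with its matched vehicle, showing both intensities alongside.

APC knockdown should lift both nuclear brightness and this ratio above the non-targeting control. If TGFβ1 does likewise, activation is supported. If it brightens both compartments while the ratio holds or dips, call it accumulation without nuclear enrichment.

Support for this readout comes mainly from one fibroblast line, and findings differ between labs. It could also miss a weak or brief response, so test your conclusion by measuring AXIN2 mRNA in sister cultures kept in the same serum.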